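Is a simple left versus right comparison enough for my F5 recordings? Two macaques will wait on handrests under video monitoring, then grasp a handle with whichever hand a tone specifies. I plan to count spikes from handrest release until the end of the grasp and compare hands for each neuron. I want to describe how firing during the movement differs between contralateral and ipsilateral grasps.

Yes, that comparison suits your question.

Hand comparisons in this task need extra care when firing during the wait is interpreted as planning. Trials accepted as still can contain tiny movements that betray the cued hand, although just one macaque is known to have done this. For a claim about planning, you would store continuous motion and try decoding the instruction from it in each animal.

Your window, however, opens when the hand leaves the rest, and firing that accompanies movement is exactly what you want to measure. A classifier would certainly tell the hands apart from motion in that window, because one of them is reaching. Its success would change nothing in your interpretation, and matching the motion of each hand across instructions would defeat the comparison.

Divide each spike count by the window's duration, since the two hands may move at different speeds. Keep grip conditions balanced, compare contralateral and ipsilateral rates for each neuron, and account for multiple tests. Go ahead and report the differences as hand tuning during execution.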